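A fly geneticist would reasonably expect the domain swap that makes the receptor Robo1 uncleavable to do the same for Robo3. I read that it doesn't, and that it also abolishes binding to a partner that boosts surface levels. Weak signalling could be misread as a need for cleavage. Any large replacement can remove functions nobody meant to test.

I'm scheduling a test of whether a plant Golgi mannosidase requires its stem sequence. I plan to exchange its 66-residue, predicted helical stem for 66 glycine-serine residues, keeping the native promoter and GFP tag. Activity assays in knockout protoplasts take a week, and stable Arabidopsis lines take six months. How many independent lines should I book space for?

All those lines would inherit one design, so any unintended defect would replicate faithfully and be attributed to the intended change. Where Robo3 loses its partner, my enzyme loses its spacing, since the flexible chain has more than twice the helix's reach. I could spend six months confirming a false sequence requirement. Smaller edits are the proposal for Robo3, but I need the whole sequence gone, so I must vary the replacement.

Equal residue numbers leave length uncontrolled. A glycosyltransferase can suffer from too much linker or too little, yet work fully with about half its native count. I can only suspect the same here. I'll first compare 4, 36 and 66 residues with wild type in protoplasts, normalizing for abundance. Then I'll book several lines each for wild type and the best linker, and rest the verdict on that construct.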